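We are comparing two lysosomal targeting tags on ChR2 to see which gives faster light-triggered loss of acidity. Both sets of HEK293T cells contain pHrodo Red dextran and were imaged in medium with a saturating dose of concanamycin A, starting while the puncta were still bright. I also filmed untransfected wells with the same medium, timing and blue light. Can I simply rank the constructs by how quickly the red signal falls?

Plot background-subtracted fluorescence divided by its prestimulation value, then compare the initial downward slopes after subtracting the slope of your untransfected wells. That correction accounts for bleaching and drug-induced drift. Your reading is sound, because dimmer pHrodo means higher pH. ChR2 can drive lysosomal pH downward when V-ATPase is working, but your concanamycin A blocks that pump, leaving protons to escape down their gradient. Keep ChR2, compare cells with similar starting acidity, and rank the construct with the steeper corrected decline as faster under these conditions.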